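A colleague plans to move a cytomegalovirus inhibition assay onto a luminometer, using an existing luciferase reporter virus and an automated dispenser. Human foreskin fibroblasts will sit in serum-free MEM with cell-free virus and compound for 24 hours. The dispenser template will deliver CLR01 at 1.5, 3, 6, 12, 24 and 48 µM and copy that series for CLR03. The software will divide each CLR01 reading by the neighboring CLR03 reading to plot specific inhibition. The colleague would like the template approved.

The copied series needs to change. In these cells and this medium, CLR03 depresses metabolic viability within 24 hours at concentrations above roughly 17 µM. CLR01 is tolerated at 50 µM, so its series can stay, but the 24 and 48 µM CLR03 wells cannot serve as inert references.

This matters because the software puts those wells in the denominator. If they give less light, whether through fewer cells or slower metabolism, the ratio rises and CLR01 appears less effective. Normal luminescence would not clear them either, because an infection readout can hold steady while viability declines.

I recommend the following revisions.

1. End the CLR03 series at 12 µM, keeping every pair within a working limit of 15 µM. The four remaining pairs cover the useful region, as CLR01 can halve infection near 2 µM.

2. Fill the freed positions with infected vehicle wells and uninfected background wells, and equalize the vehicle across the plate.

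3. Have the dispenser prepare a clear-bottomed sister plate with the same cells, medium and doses. Use it for MTT and nuclear counts at 24 hours.

4. Normalize background-subtracted luminescence to vehicle, and plot the compounds separately. Verify that CLR03 stays close to vehicle in light output, MTT and cell number.

5. Assess specificity from the pairs at 1.5 to 12 µM. Mark 24 and 48 µM CLR01 as having only a vehicle control, and do not let the software substitute the nearest CLR03 dose.

Adding serum is not a simple way to save the original layout, because 20% fetal calf serum shuts down CLR01's antiviral effect. Keep the 24-hour endpoint too, since a longer incubation for a brighter signal would require a fresh tolerance check.

Approve the template once the control series has been shortened and the normalization changed.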